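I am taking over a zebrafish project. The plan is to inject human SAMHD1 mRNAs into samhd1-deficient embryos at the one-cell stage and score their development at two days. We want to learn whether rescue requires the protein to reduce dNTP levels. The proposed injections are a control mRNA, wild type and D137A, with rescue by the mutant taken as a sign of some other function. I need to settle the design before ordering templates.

Everything here hangs on D137A leaving dNTPs untouched, and I can't assume that. Its reputation comes from reported defects of the purified protein. In cycling 293T cells with SAMHD1 knocked down, overexpressing it causes a real, partial fall in dNTPs, while the active-site mutant D207N causes none. Other labs' results don't all line up, and none of this tells me what happens in a fish. It does give me reason to measure, because a modest reduction might be enough to rescue an embryo, and I would then credit the wrong function.

My main change is to make D207N the hydrolase-dead control. The rest follows from that.

1. I'll inject equal amounts of control, wild-type, D137A and D207N mRNA into sibling embryos, using three independent clutches.

2. At 48 hours I'll collect equal numbers of stage-matched embryos per group, and divide each pooled sample between dATP measurement and a SAMHD1 blot. Injected mRNA decays, so if the protein has faded by then I'll sample earlier.

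3. I'll interpret the pools only if wild type reduces dATP and D207N resembles the control injection. Without that separation, a flat D137A value tells me nothing.

4. If D137A reduces dATP, I'll treat any rescue by it as compatible with depletion. If it stays at the control level with a band as strong as wild type's, I'll abandon the idea that it partly depletes in these embryos.

5. I'll score development blind in every group, since I can't predict morphology from nucleotide levels.

Rescue by D207N would argue that hydrolysis is dispensable. Failure of well-expressed D207N, alongside rescue by wild type, would argue that the catalytic site is needed. I'm adding the D207N template to the order and planning for four groups.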